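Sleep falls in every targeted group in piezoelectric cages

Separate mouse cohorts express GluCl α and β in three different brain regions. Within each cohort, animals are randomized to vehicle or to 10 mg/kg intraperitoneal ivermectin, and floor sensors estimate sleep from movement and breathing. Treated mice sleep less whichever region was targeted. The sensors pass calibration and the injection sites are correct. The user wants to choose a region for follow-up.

Likely cause: The shared drug dose may explain the shared result. Ivermectin at 10 mg/kg can add wakefulness at the cost of NREM and REM sleep without functional GluCl. Randomizing against vehicle does not remove this effect, and floor sensors can register it too.

Remedy: Do not label any region sleep-promoting yet. Add β-only mice with matching surgery, and monitor them for 24 hours before and at least 48 hours after 5 mg/kg. Use EEG/EMG for this check, since the floors distinguish sleep stages poorly. Require confidence intervals narrow enough to exclude a meaningful shift in any state. Confirm silencing in each region of two-subunit mice with second-day c-Fos and a cell-type marker. Rerun with both treatments in both construct groups, subtract the β-only treatment difference from the two-subunit difference, and test the interaction. Choose a region on that estimate.

Limits: The working range appears small, and 2.5 mg/kg may produce no sleep change despite a complete channel. Support for 5 mg/kg is slim, so let your own checks decide.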